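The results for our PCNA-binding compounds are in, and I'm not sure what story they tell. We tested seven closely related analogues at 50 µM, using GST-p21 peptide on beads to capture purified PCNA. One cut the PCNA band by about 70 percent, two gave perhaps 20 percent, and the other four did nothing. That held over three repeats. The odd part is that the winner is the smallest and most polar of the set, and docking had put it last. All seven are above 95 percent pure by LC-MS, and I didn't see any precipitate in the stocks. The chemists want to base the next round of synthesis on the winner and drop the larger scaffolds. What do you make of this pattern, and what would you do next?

My best bet is that the winner is a real inhibitor and that the larger analogues are limited by solubility, stick to the beads or simply don't fit. I would support a small round of synthesis around it, but keep the other scaffolds until you know which explanation holds. Docking ranks close analogues poorly and often rewards size, so last place counts for little.

Solubility is the first thing to check, because clear DMSO stocks and good purity say nothing about what stays dissolved in buffer. Dilute all seven to 50 µM in your pull-down buffer, incubate as usual, spin hard, and measure the supernatants by HPLC against standards in organic solvent. If the larger compounds have disappeared, they haven't had a fair test, and versions with solubilizing groups could still work.

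Run parallel tubes with bait-free beads, with and without PCNA. A compound that sticks to glutathione resin can be depleted from solution or hold prey on the beads, so a pull-down can favour whichever analogue sticks least. Extra compound loss with beads alone, or more PCNA retained than with DMSO, means the pull-down cannot judge that compound. If they remain dissolved and pass this check, the pattern probably reflects real structure-activity differences, such as added bulk clashing with the pocket. Treat the 20 percent effects as marginal, since that is near the resolution of most pull-downs.

The other possibility is that the winner lowers the band without blocking the PCNA site. Check that the GST-p21 band is unchanged in your existing gels or blots, and test the compound against an unrelated GST pull-down. If it strips bait or inhibits both, it is acting nonspecifically. A reactive impurity or residual metal can also escape LC-MS, so retest a repurified or freshly made batch.

Next, I would run all seven in a fluorescence polarization assay with labelled p21 peptide, using twofold dilutions from about 200 µM where soluble, 0.01 percent detergent, matched DMSO and unlabelled peptide as the positive control. If that isn't available, a pull-down titration will do for compounds that pass the bead check. Then confirm direct binding of the winner to PCNA by SPR, ITC or NMR.

If it gives a clean dose response and binds directly, make it the lead and explore small changes one position at a time. Drop the larger scaffolds if they prove soluble and still inactive in an assay free of resin effects.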